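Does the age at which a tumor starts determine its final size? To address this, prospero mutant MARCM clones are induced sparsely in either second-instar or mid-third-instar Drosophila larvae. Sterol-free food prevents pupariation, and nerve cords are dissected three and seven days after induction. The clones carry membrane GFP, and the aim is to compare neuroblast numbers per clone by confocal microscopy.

Identify and count the tumor cells by Miranda staining, without using GFP as a mask. Late-induced neuroblasts become quiescent-like within about a week, and many lose GFP although Miranda persists. Early clones usually contain Chinmo-positive cells that sustain growth. A GFP comparison should therefore exaggerate the size difference and may falsely suggest that late clones regress.

1. Stain for Miranda, GFP, DNA and phospho-histone H3, and image whole cords.
2. Count every cell in each contiguous three-dimensional cluster of supernumerary neuroblasts, accepting nuclear Miranda.
3. Exclude normal neuroblasts by their solitary, stereotyped positions in controls of the same age and diet. Their size and shape change with age and are poor guides.
4. For each group and day, divide GFP-positive cluster neuroblasts by all cluster neuroblasts to obtain f. GFP alone misses 1 − f.

Stable totals with falling f indicate label loss. Falling totals call for direct tests of death and differentiation. The cluster rule has not been independently validated, so confirm that Miranda and GFP counts match in young, fully labelled clones.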